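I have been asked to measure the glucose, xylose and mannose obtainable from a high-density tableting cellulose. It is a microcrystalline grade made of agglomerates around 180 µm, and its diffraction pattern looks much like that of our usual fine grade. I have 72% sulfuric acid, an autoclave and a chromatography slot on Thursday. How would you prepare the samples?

Only cellulose that dissolves can be counted as glucose, and some agglomerated grades resist the usual hour in acid even at unremarkable crystallinity. Ball-mill yours, dry it, and give 5 mg portions four hours in 50 µL of your acid at room temperature. Carefully add 1.45 mL of water, then autoclave at 121 °C for an hour. This timing is not widely validated, so include one-hour swells too. A resistant grade should gain glucose while retaining xylose and mannose. Compare the corrected polymer total with the dry weight and disclose whatever is missing.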